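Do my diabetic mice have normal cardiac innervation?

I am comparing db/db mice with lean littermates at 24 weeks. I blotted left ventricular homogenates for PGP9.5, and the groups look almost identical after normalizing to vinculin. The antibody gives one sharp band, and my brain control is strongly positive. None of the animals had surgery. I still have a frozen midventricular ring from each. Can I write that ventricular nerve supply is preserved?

Best answer: No, because this blot could miss severe nerve loss. PGP9.5 is UCHL1, which healthy cardiomyocytes also express. Your brain control cannot tell you which cardiac cells made it.

The band's fold change is R = fN + (1 − f)M, where f is the baseline neuronal share, and N and M are the neuronal and non-neuronal fold changes. Suppose f is 0.2. Losing half the nerves gives 0.2 × 0.5 + 0.8 × 1 = 0.9, which is easily lost in blot noise. A share that low is plausible, although the evidence is narrow and you would need denervated or cell-specific knockout tissue to establish yours.

Cryosection and post-fix part of one ring to see whether the fibers survived. Then label matched regions, depths and orientations for PGP9.5, troponin T and tyrosine hydroxylase. Set thresholds against myocyte staining in both genotypes and accept only fiber-shaped profiles outside myocytes. Calculate fiber area over myocardial area, average per mouse, and divide by the lean mean. Check that tyrosine hydroxylase agrees, and report myocyte size, since larger cells spread fibers apart.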